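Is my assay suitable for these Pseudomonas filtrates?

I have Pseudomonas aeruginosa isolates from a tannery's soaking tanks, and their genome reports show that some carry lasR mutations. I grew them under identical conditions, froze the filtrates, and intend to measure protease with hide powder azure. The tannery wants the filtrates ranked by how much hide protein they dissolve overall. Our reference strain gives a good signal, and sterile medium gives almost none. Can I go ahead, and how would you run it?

The detail that matters is that your client wants overall digestion of hide, which is what this substrate measures. Go ahead with it.

Hide powder causes trouble when it is used to classify LasR-dependent protease loss. A mutant can keep a normal hide reading while its casein and elastin activities are low, so that job needs those two substrates. You are making no such classification. If a lasR mutant's filtrate dissolves plenty of hide, it belongs high in your ranking, whichever enzymes are responsible.

I would run it this way.

1. Thaw aliquots from replicate cultures once. Dilute them with medium to a common harvest OD600 equivalent so that growth differences do not drive the ranking.
2. Weigh equal portions of hide powder azure into tubes. A reasonable starting mixture is 10 mg of powder, 900 µL of Tris buffer at pH 7.5 with 1 mM CaCl₂, and 100 µL of filtrate.
3. Include sterile medium and filtrate heated at 95°C for 10 minutes to check for dye leaching and background colour. Put your reference filtrate in every run.
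4. Shake at 37°C, keeping the powder suspended. Use a short pilot time course to choose an incubation during which dye release is still rising steadily, then use that time throughout.
5. Chill the tubes, promptly spin down the remaining powder, and read the supernatants at 595 nm. Subtract the blank.
6. Convert the readings to relative activity with a dilution series of the reference filtrate. Dilute and repeat any sample above the usable range.
7. Rank the replicate means and show their scatter, treating differences within that scatter as unresolved.

Report the result as bulk hide-degrading activity under your assay conditions. You do not need additional substrates to answer the tannery's question.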